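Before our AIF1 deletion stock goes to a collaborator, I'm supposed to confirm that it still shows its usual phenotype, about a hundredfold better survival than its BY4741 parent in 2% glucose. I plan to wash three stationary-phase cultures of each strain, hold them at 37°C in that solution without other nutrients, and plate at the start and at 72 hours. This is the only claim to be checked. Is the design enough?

I would add 10 mM glucose if I were hunting for new rescuers or declaring a gene unnecessary, since 2% masks the protection from deletions such as YCA1. Here I'm only confirming a rescue that is visible at 2%, so that risk doesn't arise.

I'll divide final by initial CFU for each culture and calculate log10(mutant survival / parent survival), with a confidence interval. One concentration is enough. I'll run it as planned, and send the stock if protection is near two logs and clearly above zero.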